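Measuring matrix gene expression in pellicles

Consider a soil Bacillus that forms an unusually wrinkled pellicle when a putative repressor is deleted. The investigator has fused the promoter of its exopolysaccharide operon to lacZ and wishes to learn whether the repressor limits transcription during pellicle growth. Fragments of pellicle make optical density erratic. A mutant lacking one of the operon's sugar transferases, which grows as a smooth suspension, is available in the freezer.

Working solely in the smooth mutant assumes that the repressor acts identically whether or not polysaccharide is made. That assumption can fail: a blocked pathway may produce a regulatory effect that is negligible in normal cells. Evidence is limited to one regulator and promoter, so test each new system directly.

1. Introduce the reporter into wild type, the repressor mutant, the transferase mutant and the double mutant. The first two form the primary comparison.
2. Grow all four together under pellicle-forming conditions.
3. Homogenize complete cultures and check agreement between aliquots. Where fragments persist, lyse thoroughly and use total protein as the denominator for every strain.
4. State the repressor's fold and absolute effects in each background, and test their interaction by two-way ANOVA on log activity.

Conclusions about pellicles rest on the transferase-intact pair. Matching effects permit use of the smooth strains under these conditions. An effect unique to them should be confirmed in reconstructed strains and reported as background dependent. If the intact pair changes little, investigate other matrix components.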